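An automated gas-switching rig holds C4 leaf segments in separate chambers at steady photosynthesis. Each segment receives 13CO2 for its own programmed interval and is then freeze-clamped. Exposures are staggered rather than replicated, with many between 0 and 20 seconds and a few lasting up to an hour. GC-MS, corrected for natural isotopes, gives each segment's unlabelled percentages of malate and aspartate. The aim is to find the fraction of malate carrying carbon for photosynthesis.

Regress unlabelled malate, M, on unlabelled aspartate, A, using only segments exposed for 20 seconds or less. The reason follows from what an extract contains.

Suppose a fraction f of malate is photosynthetic, a fraction s labels slowly, and the remainder is inert. If the first two have unlabelled percentages P and S, then

M = fP + sS + 100(1 − f − s).

After long exposures, P and S approach zero, so 100 − M approaches 100(f + s). Even a perfectly flat plateau thus only bounds the photosynthetic share from above.

Early on, S remains near 100. Aspartate is nearly all active and derives from the same oxaloacetate, so assume P ≈ A. Substituting gives

M ≈ 100(1 − f) + fA.

The active percentage, 100f, is therefore 100 minus the intercept. Time has dropped out, so each staggered segment supplies one point.

Slower turnover of active malate biases this estimate downwards, while inactive aspartate biases it upwards. The three-pool picture is unconfirmed and observations vary, so compare the result with your long exposures to see whether s matters.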